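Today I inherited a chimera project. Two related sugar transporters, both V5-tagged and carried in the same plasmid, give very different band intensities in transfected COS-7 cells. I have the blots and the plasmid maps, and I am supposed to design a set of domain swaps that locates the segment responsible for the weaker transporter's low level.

Swaps assume that the gap belongs to the transporters. Yet a common plasmid can suppress one coding sequence much more than another, and I could spend months mapping something that vanishes elsewhere. I will first put both parents, with tags and Kozak sequences preserved, into a backbone with a different 5′ untranslated region. Then I will blot all four constructs together and compare the loading-corrected weak/strong ratio between backbones. If it rises to about one, the project needs rethinking. If the gap holds across repeats, I have better grounds for designing chimeras.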